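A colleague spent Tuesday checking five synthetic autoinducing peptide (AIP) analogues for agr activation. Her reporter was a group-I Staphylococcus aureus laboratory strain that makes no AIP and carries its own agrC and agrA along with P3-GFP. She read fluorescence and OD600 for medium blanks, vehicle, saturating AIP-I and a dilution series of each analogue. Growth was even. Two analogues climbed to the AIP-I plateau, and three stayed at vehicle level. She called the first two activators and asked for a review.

Most people would first scale each response between vehicle and AIP-I and call the peptides that raise it activators. That is the right approach here.

It becomes unreliable when AgrC and AgrA have been moved into Bacillus subtilis. In that host, some peptides that inhibit the native species raise the signal when added alone, and basal AgrA activity can leave only about a twofold window. Such calls need confirmation in the original species. Her receptor is already working in S. aureus, so there is no change of host to account for.

She should subtract the blanks and divide fluorescence by OD600 to get F, then calculate (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). Plotting this against concentration will give an EC50 for each of the two active analogues, which she can use to rank them.

Her conclusion stands. The other three should be recorded as not activating over the range tested. If she later wants to know whether they inhibit, she can add them together with AIP-I.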